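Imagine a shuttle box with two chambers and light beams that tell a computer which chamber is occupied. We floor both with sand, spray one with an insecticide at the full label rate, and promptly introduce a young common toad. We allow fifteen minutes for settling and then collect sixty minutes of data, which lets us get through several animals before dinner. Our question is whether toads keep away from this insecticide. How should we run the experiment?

Leave each animal in the box for about 24 hours, with infrared beams so that the night stays dark. Here is why. On freshly sprayed sand, juvenile common toads spend about half of the first hour on formulations where they spend a quarter or less of the full day. Fifteen minutes of settling doesn't remove that gap. Perhaps they need longer to explore, or perhaps the night matters. We don't know, and a whole day covers both.

You might hope that a narrow confidence interval would rescue the quick version. But it describes that hour and puts no limit on what follows.

If you want less data to handle, take one position every 15 or 60 minutes. The group mean hardly moves, though a marginal effect may lose significance.

And if you want faster turnover in this particular box? First record a full-day pilot with a product you expect to be avoided, and compare each animal's short-window occupancy with its daily value. Unless both show similar avoidance, book one box per toad per day.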